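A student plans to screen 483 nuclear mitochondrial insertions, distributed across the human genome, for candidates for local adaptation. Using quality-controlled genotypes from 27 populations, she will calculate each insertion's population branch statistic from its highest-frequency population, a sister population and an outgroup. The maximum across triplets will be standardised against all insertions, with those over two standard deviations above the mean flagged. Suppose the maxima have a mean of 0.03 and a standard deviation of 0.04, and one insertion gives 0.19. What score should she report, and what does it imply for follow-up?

Let's put the numbers on the board. The insertion lies 0.19 minus 0.03, or 0.16, above the mean, which is four standard deviations. The flagging threshold is 0.03 plus twice 0.04, or 0.11.

Could one odd region be distorting that yardstick? We have 483 insertions, so the total squared deviation is about 482 times 0.0016, or 0.77. Our candidate contributes 0.0256, around 3%, and moves the mean by only about 0.0003. Removing it would raise its score to roughly 4.1. To push it below the threshold, we would need the true standard deviation to double or the mean to rise to 0.11. With insertions spread across the genome, one region supplies too few values to hold either down that much. An extreme region would instead inflate the spread and make our score conservative.

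Next, we have taken maxima across triplets, which favours large values. Every insertion receives that treatment, so comparing maxima with maxima is reasonable for ranking. The distribution is probably right-skewed, however, and we cannot attach a normal tail probability. For a rough comparison, a normal tail puts about 0.015 of 483 values beyond four standard deviations, while an exponential tail puts about three there. That matters for claiming selection, since drift can produce outliers, but it does not undermine a candidate screen.

She should report z = 4.0, alongside the PBS of 0.19, its empirical rank and the population triplet, and flag the insertion for follow-up. It is unusually differentiated relative to the other insertions, making it a good candidate for local adaptation. We would next confirm the genotypes in that population, compare it with frequency-matched neutral variants, and examine flanking haplotypes to see whether selection is supported and whether the insertion or a linked variant is the likelier target.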